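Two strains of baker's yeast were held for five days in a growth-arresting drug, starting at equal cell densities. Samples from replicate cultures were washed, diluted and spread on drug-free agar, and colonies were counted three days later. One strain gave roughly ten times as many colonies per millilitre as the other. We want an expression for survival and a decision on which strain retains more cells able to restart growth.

Let N treated cells include a fraction q that can still divide. A dye counts intact cells whatever q is, so staining after arrest can misrank recovery, and regrowth must then be measured separately. Here, however, the readout is colonies, each of which required division after washout. Plating volume v at dilution fraction d from culture volume V gives an expected count C = Nqdv/V. Thus C/(dv) already estimates the density of competent cells. Divide by the pretreatment colony-forming density to obtain survival, as usual. The strain with more colonies retains more cells able to regrow within three days.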